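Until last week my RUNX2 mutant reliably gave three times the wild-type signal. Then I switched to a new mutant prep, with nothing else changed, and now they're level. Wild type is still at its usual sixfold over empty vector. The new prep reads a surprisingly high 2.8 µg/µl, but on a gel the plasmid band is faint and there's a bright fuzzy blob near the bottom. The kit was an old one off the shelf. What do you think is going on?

Your new prep is almost certainly mostly RNA, probably because the RNase A in the old kit's resuspension buffer has died or was never added. RNA runs as that low, fuzzy blob and absorbs at 260 nm, inflating the concentration, so you've been transfecting much less mutant plasmid than you thought. This gives you little reason to doubt the earlier threefold result.

1. Confirm it with a dsDNA-specific dye assay, such as Qubit, or run equal nominal amounts of linearized new and wild-type preps side by side. Expect far less DNA than the absorbance suggests. An A260/280 of 2.0 or more would also fit.
2. Remake the prep with a fresh transfection-grade kit. If you must use the old one, add fresh RNase A to the resuspension buffer at 100 µg/ml and redissolve any precipitate in the lysis buffer.
3. To rescue this tube instead, treat it with DNase-free RNase A at 20 to 100 µg/ml for 30 minutes at 37°C, then column-purify and remeasure. The cleanup matters because digested RNA still absorbs.
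4. Repeat the assay with any remaining old mutant prep alongside, ideally with wild type freshly prepared in parallel.

If clean, correctly quantified DNA still gives wild-type activity, sequence the whole plasmid, from both the old and new preps, in case the wrong clone was grown.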